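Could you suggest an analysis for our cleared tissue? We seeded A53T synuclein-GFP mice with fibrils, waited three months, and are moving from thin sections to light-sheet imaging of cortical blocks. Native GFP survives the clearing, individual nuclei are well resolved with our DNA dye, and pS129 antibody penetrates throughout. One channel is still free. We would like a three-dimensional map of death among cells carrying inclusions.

Segment on GFP shape and brightness alone, calibrated on unseeded transgenic blocks, and give your spare channel to GFAP. Link each somatic inclusion to its nucleus, grade pyknosis, and only then read pS129. Intersecting the two masks would erase a small unstained population that is often pyknotic, making your map look too healthy. That link is poorly quantified, so check those objects with anti-GFP and TUNEL in matching sections.

Map astrocytes separately. They may carry most inclusions by three months and far outlive affected neurons, diluting any pooled death fraction.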